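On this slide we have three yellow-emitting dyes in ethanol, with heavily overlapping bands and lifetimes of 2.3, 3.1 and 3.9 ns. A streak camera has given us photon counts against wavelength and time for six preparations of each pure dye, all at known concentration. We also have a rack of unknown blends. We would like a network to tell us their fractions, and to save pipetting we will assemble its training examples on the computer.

Most people would add up the references and divide each resulting image by its brightest pixel. That validates beautifully on other computed images. Unfortunately, it retains small spectral differences, which the network appears to favour over lifetimes. A real blend departs slightly from the computed spectrum, and the departure can be read as a large shift in composition.

The decisive change is to give each wavelength its own divisor. Begin with background-subtracted references, cropped from the peak and divided by concentration at matched exposure. Call them P_k, and form M = Σ f_k P_k over all compositions, shuffling preparations. Next, cut the dim wings, where replicate lifetimes become erratic, because we would otherwise amplify noise. Only now divide each decay by its peak height, read from a smooth polynomial through that image's channel maxima. Flatten and train. Unknowns get the same cut and the same procedure.

This recipe rests on narrow evidence, so mix some known blends by hand, run both versions, and see whether either loses a dye.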